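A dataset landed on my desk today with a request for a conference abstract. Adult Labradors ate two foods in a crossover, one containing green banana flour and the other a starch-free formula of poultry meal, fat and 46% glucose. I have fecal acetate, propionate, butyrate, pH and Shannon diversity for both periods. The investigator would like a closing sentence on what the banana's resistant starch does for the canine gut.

Before drafting anything, I need to know whether these Labradors were well on both foods. A diet that is nearly half glucose may cause diarrhea, probably osmotic, which could itself raise pH, depress fatty acids and rearrange the microbiota. Subtracting one period from the other would credit all of that to banana.

Reports on this are mixed, so I will request our own stool scores, dry matter, food consumption and body weights, split by period. They determine my closing sentence.

If stools stayed normal, around 3.5–4 on the five-point scale running from liquid to hard, the concern recedes and I can compare the foods. If the glucose period brought diarrhea, I must write that the resistant starch effect cannot be determined, because no second tolerated diet remains. If nobody kept records, I will state that diarrhea remains a likely explanation for any differences.

High Shannon diversity would not reassure me, as it can rise during diarrhea. For a repeat, I would propose a pregelatinized starch control and pilot its tolerance first.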